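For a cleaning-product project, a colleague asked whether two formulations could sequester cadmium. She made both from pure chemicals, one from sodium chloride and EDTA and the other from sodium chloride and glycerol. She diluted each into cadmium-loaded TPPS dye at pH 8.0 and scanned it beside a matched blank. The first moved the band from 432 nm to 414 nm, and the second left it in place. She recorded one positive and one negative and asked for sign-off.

A hasty verdict of "inconclusive" on the second formulation would throw away a sound negative and send her back for an unnecessary repeat. That verdict belongs to samples containing protein, which can hold on to metal-free TPPS and red-shift it until it resembles the cadmium complex. Those samples need 0.1% SDS to make the release visible.

Her ingredients are salt, EDTA and glycerol. Neither mixture contains protein, so that route to a hidden peak is closed, and her detergent-free measurement was appropriate.

The review therefore needs only the ordinary comparison. Subtract the matched blank from each scan, and look for a positive difference at 414 nm paired with a negative one at 432 nm. The first formulation shows this change, which also establishes that the reagent was working. The second does not, so it removed no detectable cadmium from the dye.

I would approve both entries. She should state the dilution and contact time, because a qualitative competition test cannot exclude binding that is too weak or slow to register.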